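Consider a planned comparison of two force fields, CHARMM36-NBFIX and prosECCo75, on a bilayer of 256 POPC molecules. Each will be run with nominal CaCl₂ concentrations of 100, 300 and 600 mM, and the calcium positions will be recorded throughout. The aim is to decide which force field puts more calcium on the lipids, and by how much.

Nearly matching calcium density profiles can conceal very different amounts of binding. On POPC, NBFIX binds far fewer ions than prosECCo75, although their profiles differ only slightly.

Binding must therefore be measured by contact. In every equilibrated frame, count each Ca²⁺ lying within 0.325 nm of at least one phosphate or carbonyl oxygen. Divide the mean count by 256, and plot it against the concentration measured in water distant from the membrane, which can differ from the nominal value. Judge the force fields by the gap between these curves at equal bulk concentration.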